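In human fetal testis explants in serum-containing medium, ketoconazole lowers testosterone without added hCG, even in second-trimester tissue. Adding hCG to every arm to mimic conditions in vivo can leave an androgen deficiency model with no clear suppression, though the evidence for this is thin. Results differ between labs, so check both points in your own system.

Stimulation by hCG may offset a partial enzyme block, or the apparent masking may just reflect variable samples. Either way, as in any deficiency model, confirm that the hormone fell before interpreting other outcomes.

A workable recipe for gestational weeks 7–21 is to culture 1 mm³ fragments in 40 µL hanging drops of MEMα with 10% fetal bovine serum and no hCG. Supplement it with insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin (each 1×), plus sodium pyruvate and L-glutamine (each 2 mM). Divide each fetus's tissue among vehicle (0.1% DMSO), 1 µM ketoconazole and a separate stimulation arm with 1 IU/mL hCG. Replace the medium every 48 hours, pool it per fragment over 14 days, and measure testosterone by LC-MS/MS against same-fetus controls. Expect second-trimester testosterone to fall by only about a third, so an absent downstream effect may reflect weak suppression.

Pooling can hide a late decline in controls, and adequate output without hCG shouldn't be assumed in longer or serum-free cultures. Run a pilot by default, since a few extra fragments cost less than a failed series on scarce tissue.

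Split tissue from at least three fetuses of your target age between vehicle and 1 µM ketoconazole, each with and without hCG, using replicate fragments. Measure testosterone in early and late medium separately. Compare percentage suppression against each matched control, rather than comparing p-values.

If suppression is weak either way, try titrating ketoconazole while checking for toxicity. If controls fade without hCG, try a shorter culture or the lowest hCG dose that sustains them, then reconfirm suppression. If a pilot is impossible and your protocol closely matches this recipe, start without hCG and confirm that controls keep secreting testosterone.

Including hCG is right when you are studying gonadotropin-stimulated secretion, or when unstimulated controls fall to the assay's quantification limit. If suppression is similar or clearer with hCG, keep it as the more physiological condition. If it weakens suppression and controls stay productive without it, leave it out of the base medium.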